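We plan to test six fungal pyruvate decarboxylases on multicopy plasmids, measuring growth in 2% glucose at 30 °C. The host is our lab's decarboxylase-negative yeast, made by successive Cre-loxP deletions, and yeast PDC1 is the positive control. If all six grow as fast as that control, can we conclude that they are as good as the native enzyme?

Every comparison you describe, including the control, takes place inside one heavily engineered stock. Such stocks collect unintended defects, whose effects get credited to whatever is being tested. The liver cancer line HepG2, for instance, barely expresses the enzyme NSD1, so an uneventful knockdown there can be misread as showing that the enzyme is redundant.

Your host may have its own limit on growth, possibly from chromosomes rearranged during marker recycling. Every adequate enzyme would reach that limit, PDC1 included, and you could call enzymes equal whose activities differ more than tenfold.

A tie therefore means little until you know that PDC1 restores growth toward the true wild-type rate. Grow the wild-type parent, the empty-vector host and the PDC1 host in your assay medium, and divide the rescued rate by the wild-type rate. Around 0.7 is encouraging and around 0.3 is suspect, though neither is a cutoff. If recovery falls far short, delete PDC5, PDC6 and finally PDC1 with Cas9 in a healthy parent, repeat the controls, and retest all six.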